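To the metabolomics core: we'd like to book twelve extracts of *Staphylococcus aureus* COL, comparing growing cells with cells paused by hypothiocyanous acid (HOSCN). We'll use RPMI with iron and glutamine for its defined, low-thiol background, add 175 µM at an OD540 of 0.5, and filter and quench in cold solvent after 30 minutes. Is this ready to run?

Your comparison relies on a physiological state that hasn't been measured in the chosen medium. A clean formulation doesn't guarantee a potent treatment, since media influence cells as well as added chemicals. Your "paused" RPMI cultures should in fact keep growing, so we would attach the wrong label to their metabolites.

For unknown reasons, HOSCN inhibits COL more in LB, despite the broth's richness. About 135–250 µM gives a recoverable delay of one to two hours there, while 250 µM does little in supplemented RPMI.

Before booking, please test one batch at 0, 175 and 250 µM in both media, following OD for four hours. If neither responds, check the stock. If only LB does, as we expect, submit LB cultures treated with 175 µM, rinsed quickly on the filter, along with medium blanks.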